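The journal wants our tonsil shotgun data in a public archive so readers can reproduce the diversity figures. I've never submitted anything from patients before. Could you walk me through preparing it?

Start by checking that your consent forms and ethics approval allow public sharing, and get your institution's agreement in writing. Tonsil shotgun data contain enough human DNA to identify patients, so the usual route is to deposit only the non-human reads in ENA or SRA. If consent doesn't cover open release, ask about controlled access through EGA or dbGaP, which journals generally accept.

Trim adapters with fastp, then remove human reads with Bowtie2 against T2T-CHM13 plus HLA sequences. Use --very-sensitive-local with mates aligned independently, discarding both if either maps, since default settings, including Hostile's, leave more human reads. Follow with a different method, such as NCBI's Human Read Removal Tool, set to remove reads rather than mask them with Ns. Check with Kraken2, using a database that includes human, that essentially none remain, and confirm that the mates still match. Keep the originals in secure storage.

Next, regenerate your diversity figures from exactly the files you will upload. Extra filtering can change depth and richness, especially if you originally subsampled before removing human reads. Even on previously cleaned reads, this strict setting can remove many rare species calls, real or false, while the main proportions barely move. How many may depend on your samples and profiler, so compare species counts directly. If the numbers move, update the manuscript now, reporting richness under both filters and checking that your conclusions hold. Still deposit the stricter version.

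Give samples new random identifiers, keep the key privately, and check filenames and read headers for hospital numbers. Fill in the MIxS human-associated or human-oral checklist, using age bands and collection year and omitting rare clinical details. Include the grouping variables behind your figures, along with any blanks and mock communities.

In ENA Webin or the SRA portal, register the study and samples, then upload gzipped paired FASTQs with the library and instrument details, keeping MD5 checksums to verify the transfer. Set a future release date, since public files cannot truly be recalled, and allow a week or two. You can cite the accession while the data are private.

Finally, put the species table, scripts, database versions, rarefaction depth, random seed and read counts before and after filtering on Zenodo. Cite both records in your data availability statement and say how human reads were removed, including the alignment settings.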